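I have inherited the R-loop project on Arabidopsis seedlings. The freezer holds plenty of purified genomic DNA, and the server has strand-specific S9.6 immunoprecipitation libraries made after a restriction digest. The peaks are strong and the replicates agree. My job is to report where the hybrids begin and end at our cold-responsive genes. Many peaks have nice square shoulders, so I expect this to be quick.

Those square shoulders come from restriction-digested DNA, so most will mark cut sites. I need new libraries cut at the hybrid–duplex junction.

I will give the DNA 5 U of mung bean nuclease in 100 µl overnight at 37 °C, then purify, sonicate and repeat the pull-down. This removes the displaced strand and cuts the junctions while largely sparing the hybrid. S1 is tempting, but it can shift boundaries and give less faithful strand-specific maps. Evidence for base-level accuracy is thin, so I will also sequence a synthetic junction whose position I know.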